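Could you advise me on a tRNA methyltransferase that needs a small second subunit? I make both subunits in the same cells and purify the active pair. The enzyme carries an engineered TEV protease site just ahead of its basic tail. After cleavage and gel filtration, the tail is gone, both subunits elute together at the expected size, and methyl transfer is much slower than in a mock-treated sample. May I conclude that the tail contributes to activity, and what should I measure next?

Yes, that reading is sound. A deletion can look falsely inactive when the shortened enzyme is made without the partner that keeps it from aggregating. Yours folded alongside its partner and lost its tail only after assembly, so that explanation does not apply.

Proceed with standard kinetics. Measure initial rates for cleaved and mock-treated complexes at equal enzyme concentration, checking that extra small subunit raises neither rate. Vary tRNA with the methyl donor saturating, and fit v = kcat[E][S]/(Km + [S]). Comparing the constants will show whether the tail affects turnover, the tRNA concentration required, or both.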